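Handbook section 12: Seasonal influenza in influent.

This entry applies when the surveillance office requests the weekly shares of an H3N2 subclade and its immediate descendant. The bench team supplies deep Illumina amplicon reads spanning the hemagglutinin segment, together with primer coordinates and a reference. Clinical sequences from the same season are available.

Fitting one barcode per subclade can misassign abundance despite deep coverage and narrow bootstrap intervals, because circulating viruses carry additional, sometimes shared, mutations.

1. Obtain the segment's complete, labeled mutation-annotated tree, so that this season's diversity is represented.
2. Run WEPP to select and fit haplotypes, so that additional mutations are attributed to their carriers.
3. Sum by subclade last, pooling groups that share indistinguishable haplotypes, because reads cannot separate them.
4. Check simulated mixtures of real sequences, because the benefit for this target is uncertain.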